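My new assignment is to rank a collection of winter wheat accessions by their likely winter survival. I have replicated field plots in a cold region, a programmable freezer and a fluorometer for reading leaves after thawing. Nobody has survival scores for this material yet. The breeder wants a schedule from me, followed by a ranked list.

The collection date matters most. My instinct is to sample right after hardening, but leaves track whole-plant hardiness better once they have endured prolonged outdoor frost. I will therefore take uninjured ones toward winter's end, ahead of new growth.

How will I judge the run without survival scores? Accessions with more active reaction centers, trapping and electron transport per leaf area should dissipate less per area. I need every one of those correlations to be negative, or I sample again later. This rule came from hindsight, so important selections still get regrowth tests.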